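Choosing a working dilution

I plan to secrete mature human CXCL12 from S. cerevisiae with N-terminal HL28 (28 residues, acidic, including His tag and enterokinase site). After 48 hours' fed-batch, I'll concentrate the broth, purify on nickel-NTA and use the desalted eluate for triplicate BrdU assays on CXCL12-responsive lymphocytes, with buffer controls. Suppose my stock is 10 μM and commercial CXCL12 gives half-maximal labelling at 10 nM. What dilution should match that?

If your protein were as potent as the commercial one, 10 μM to 10 nM would be a 1:1,000 dilution. That assumes the tag is harmless, but CXCL12 activates CXCR4 by inserting its first residues, especially Lys1 and Pro2, deep into the receptor pocket. A 28-residue extension obstructs that insertion, and its negative charge works against binding to an acidic receptor surface. Nickel purification and desalting leave the tag attached, so expect BrdU labelling near buffer levels at 1:1,000.

No dilution of this eluate is likely to match. Cleave with enterokinase, remove the tag and enzyme, confirm the native N-terminus by mass spectrometry, and requantify. Only the cleaved protein is worth titrating around 10 nM against the standard.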